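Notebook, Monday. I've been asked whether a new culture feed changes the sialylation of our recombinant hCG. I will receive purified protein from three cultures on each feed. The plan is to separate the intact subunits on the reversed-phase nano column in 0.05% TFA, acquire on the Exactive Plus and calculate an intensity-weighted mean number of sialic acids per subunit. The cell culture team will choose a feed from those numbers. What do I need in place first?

My averages will only be as good as the glycoform intensities, and TFA splits those between parents and adducts. I need to clear the adducts without removing the sialic acids I'm supposed to count.

I could halve the TFA, but that only buys two to five times the signal, with the adducts still there. An equal blend with difluoroacetic acid (DFA) leaves them too. In-source collision-induced dissociation (CID) is tempting, yet it can leave the adduct-to-parent ratio unchanged at 100 V. That's known from a single setup and unexplained, so it still deserves an injection.

My first choice is All Ion Fragmentation (AIF) in the collision cell at its 10 eV minimum. It cuts the ratio about tenfold for abundant alpha glycoforms and lifts their parent signal about sixfold.

First, I'll run one pooled sample with no dissociation, with in-source CID and with AIF, holding the column and source constant.

Second, I'll record parent intensity and adduct intensity divided by parent intensity for strong, medium and weak glycoforms. The adducts lie n × 113.993/z above the parent, with n from one to three and z the charge.

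Third comes the check my answer depends on. It isn't established that AIF preserves proportions, so I'll look for movement towards fewer sialic acids relative to the undissociated run. Peaks 291.095 Da apart prove nothing alone, since natural glycoforms have that spacing.

Fourth, if adducts still interfere, I can keep AIF and replace TFA completely with 0.05% DFA. They then become mostly undetectable, but the subunits partly co-elute. I'd look for leftovers at n × 96.002/z and reselect charge states, which rise by about one.

I'll run all six cultures in the single mode that helps most without moving the pattern, and change acid only if adducts demand it and I can spare the resolution.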